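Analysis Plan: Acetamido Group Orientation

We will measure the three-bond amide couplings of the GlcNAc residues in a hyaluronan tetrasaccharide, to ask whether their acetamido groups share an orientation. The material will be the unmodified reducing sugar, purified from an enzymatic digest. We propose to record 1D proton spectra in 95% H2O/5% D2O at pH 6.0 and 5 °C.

The proposed conditions suit this material. A move to pH 9.4 is warranted when the tetrasaccharide has been reductively aminated with 2-aminobenzoic acid and both linker NH protons must supply restraints. Our sugar is unmodified, so it has neither an aniline NH nor a ring-opened linker, and base could epimerize or degrade its reducing end. We will therefore acquire at pH 6.0, measure each resolved amide doublet in hertz, and compare the residues using a Karplus relation suited to acetamido sugars.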